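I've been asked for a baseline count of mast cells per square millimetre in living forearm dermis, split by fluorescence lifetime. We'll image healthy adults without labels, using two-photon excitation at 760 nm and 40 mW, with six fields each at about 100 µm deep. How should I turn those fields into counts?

Any count needs a rule for what registers. A rule modelled on obvious examples fails selectively on a subtype with little signal. Immunologists meet this with Thetis cells: requiring the marker RORγt loses about half of one subset in young mice, because it expresses so little.

My marker is autofluorescence, so I risk lowering the total and skewing the split. Which way is a fact about skin. Long-lifetime cells, the brighter group in unsensitized culture, are about 2.5 times dimmer than short-lifetime cells there, for unknown reasons. They are the ones I'd lose.

I'll therefore pilot both groups at equal depth and set exposure and threshold for the long-lifetime cells, allowing nearly three times the bright group's exposure at unchanged power. Faint, round cells in collagen gaps get inspected too. Before counting, I'll repeat several fields with longer exposure and a lower threshold, and keep those settings if the long-lifetime share climbs.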